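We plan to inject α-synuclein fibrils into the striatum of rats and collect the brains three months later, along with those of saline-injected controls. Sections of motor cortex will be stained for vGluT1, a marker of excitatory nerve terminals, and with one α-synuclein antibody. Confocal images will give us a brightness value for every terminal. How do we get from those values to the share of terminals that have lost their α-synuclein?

The usual approach is to set a brightness cutoff and call everything below it empty. Its flaw is that the count depends on the antibody and cutoff as well as the protein.

A terminal's signal above background is roughly its protein content multiplied by the share of binding sites accessible and the antibody's signal per site. Suppose every terminal dims by a third. One starting at 1.2 times the cutoff ends at 0.8 and turns negative, while one starting at three times the cutoff stays positive. Equal dimming can therefore give very unequal counts.

In mouse basolateral amygdala a month after striatal seeding, the antibody Syn1 labels about a quarter of vGluT1 terminals and Syn9027 about three quarters, though both dim by roughly a third. If rat cortex behaves similarly, one antibody could badly mislead you, so check a few animals per group.

1. Stain adjacent sections together for vGluT1 and either of two antibodies to well-separated sites. Include negative controls, ideally knockout tissue.
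2. Select terminals by vGluT1 alone and count their density. Outline 20 per image and measure background-subtracted α-synuclein intensity.
3. Score positives with each antibody's cutoff fixed across groups, and average within animals. Percent intensity loss is 100 × (1 − seeded mean / control mean).
4. Divide each intensity by that antibody's control mean, which cancels its overall brightness. Apply several identical cutoffs above background to both.

If the antibodies agree throughout, keep one. If a gap closes at matched cutoffs, report intensity. If it persists, report both and try antigen retrieval, a treatment that can expose hidden sites. Greater recovery in seeded than control tissue would point to masking.

A student might ask, "Does anyone actually know why the mouse counts differ?" The cause is unsettled. Aggregation might hide Syn1's site, or moderate protein loss might carry terminals below only one antibody's cutoff. Either way, order the second antibody before staining the rats.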